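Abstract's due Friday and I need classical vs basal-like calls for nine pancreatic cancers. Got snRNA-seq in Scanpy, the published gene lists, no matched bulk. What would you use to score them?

I'd score malignant-cell pseudobulks with the Moffitt classical and basal-like lists. Subset the tumor nuclei, excluding stromal, immune, acinar, endocrine and normal duct clusters, since normal cells can skew the call. That doesn't always improve calls, so score all nuclei too and inspect any tumor that switches. Sum raw counts per patient with sc.get.aggregate, and convert to log2 CPM. Drop barely detected genes, z-score the rest across the nine, and subtract the mean classical score from the mean basal-like score. Call tumors near zero intermediate, and flag any with fewer than about 100 malignant nuclei.

Those scores are relative, so some tumors will look basal-like even if all nine are classical. Check unscaled expression of GATA6, TFF1 and LGALS4 against KRT5, KRT17, TP63 and S100A2 before assigning labels.

Then run sc.tl.score_genes with both lists on the log-normalized malignant nuclei and plot the difference by patient. This shows whether an intermediate tumor contains two populations, which is common.

If you can spare an hour in R, PurIST is a useful second opinion because it classifies each sample independently. It was built on bulk data, so check that its genes are detected in your nuclei. In the abstract, describe the calls as classical-predominant, basal-like-predominant or mixed.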